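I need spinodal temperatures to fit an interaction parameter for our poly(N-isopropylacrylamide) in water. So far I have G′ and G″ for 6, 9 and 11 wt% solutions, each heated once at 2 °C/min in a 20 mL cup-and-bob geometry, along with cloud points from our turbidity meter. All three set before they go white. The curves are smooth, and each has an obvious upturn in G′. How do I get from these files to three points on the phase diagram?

Remeasure at a heating rate you have shown to be slow enough, and extract the spinodals only from those runs. Any error in the temperature axis passes directly into your interaction parameter, and your smooth curves may have lost a useful dip in G″.

Start with the 9 wt% solution at 0.2, 0.5, 1 and 2 °C/min and 5 rad/s, refilling each time so that lingering associations don't carry over. Follow the G′ upturn as the rate drops, and choose a rate within the range where it has leveled off. Confirm that choice with two slow rates at the other concentrations.

Your existing temperatures could well be too low, possibly because the sensor heats up later than the solution. Other groups' results are mixed and the cause isn't settled, so measure the offset with a thermocouple in the sample. Don't borrow a correction from the turbidity meter, whose rate trend may run the opposite way.

Then treat each concentration as follows.

1. Verify that the upturn does not shift across 1–30 rad/s. It marks a pre-gel state and can sit some 5 to 10 degrees under the spinodal, so leave it out of your fit.

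2. Use constant-temperature sweeps to find the gel point, where tan δ is flat in frequency. Compute n = 2δ/π, using radians, and mark where G′/cos(nπ/2) meets G″/sin(nπ/2) on the slow ramp.

3. Plot y = [G″²/(G′T)]^(2/3) against 1/T, using kelvin.

4. Fit y = m/T + c to just the final linear portion between the gel and cloud points. Earlier portions reflect growing clusters. This window is available because your samples set before clouding.

5. Calculate the spinodal as T = −m/c, and see whether the local G″ minimum falls close to it.

Describe the three values as rheological estimates for the gel. Scattering may give a spinodal that differs by a degree or two, so test how much that would change your parameter.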